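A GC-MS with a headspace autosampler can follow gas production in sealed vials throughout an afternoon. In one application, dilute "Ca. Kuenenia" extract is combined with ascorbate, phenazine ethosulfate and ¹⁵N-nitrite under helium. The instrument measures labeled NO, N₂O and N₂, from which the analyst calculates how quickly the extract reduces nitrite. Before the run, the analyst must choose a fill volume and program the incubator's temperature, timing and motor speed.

Switch the agitator off. Although headspace analysis normally uses shaking to speed gas transfer, shaking has been observed to lower this extract's activity. Provide room for inhibitory NO by sealing 0.3 mL, at 20–40 µg protein per mL, in a 20 mL vial. NO forms slowly and should diffuse from so shallow a layer within minutes. Hold the vials still at 30 °C in the dark for two to four hours. The shaking effect is unexplained and thinly documented, so it can be checked with static and agitated replicates, each with enzyme-free blanks. Enable agitation only if it proves beneficial.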